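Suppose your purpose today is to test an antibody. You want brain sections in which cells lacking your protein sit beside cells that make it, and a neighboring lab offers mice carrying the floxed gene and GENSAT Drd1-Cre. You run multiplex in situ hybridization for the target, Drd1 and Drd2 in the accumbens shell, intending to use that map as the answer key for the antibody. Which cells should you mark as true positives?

First, measure the D2 neurons against D2 neurons from Cre-negative mice stained in the same run. You would naturally mark them as normal, but this driver can strip the transcript from most of them. You might then reject a good antibody for failing to stain cells that have lost its target.

How could that happen? A cell that expressed Cre briefly in development stays recombined for life. That explanation is still a hypothesis, since indirect downregulation could look the same, and the evidence is too limited to predict your allele.

Next, put a germline null in that run. Even a probe aimed at deleted exons may call roughly one null cell in five positive. Look up its boundaries, because it may reach retained sequence, and use RT-PCR across the deletion to see whether a shortened message survives.

Now fix your brightness and dot cutoffs from the two references, and count blind. Within each cell type, calculate (conditional − null) / (control − null) from the positive fractions. You have your side-by-side test material only if D1 comes out near zero and D2 near one.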